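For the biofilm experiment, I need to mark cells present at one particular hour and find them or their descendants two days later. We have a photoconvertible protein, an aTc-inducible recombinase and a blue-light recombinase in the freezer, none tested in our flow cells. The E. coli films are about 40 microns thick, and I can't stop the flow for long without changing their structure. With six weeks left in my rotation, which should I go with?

I'd go with the aTc-inducible recombinase. It leaves a heritable DNA mark, and you can deliver and remove aTc without stopping the flow. Photoconverted protein dilutes with each division, so after two days you'd mostly find cells that had barely grown.

Spend the first week testing it in your flow cells. Start with 100 ng/mL aTc for one hour, shielded from light, and switch media at a valve near the inlet to keep the pulse sharp. A dye run will show you the arrival and washout times. Take confocal stacks several hours later, once the reporter has matured, and check that labeling reaches the base. Run an uninduced channel for the full experiment, since leaky recombination accumulates and is your biggest risk.

Expect the marking window to extend somewhat beyond the hour, because recombinase lingers after washout. If labeling is low, try 200 ng/mL before lengthening the pulse. If only the base looks dark, disperse and plate a film to check the switched fraction, since low oxygen can hide fluorescence.

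Move to the blue-light recombinase if aTc is still leaky or poorly timed after week two, or if you need to mark a chosen region. Light penetrates 40 microns well, but you'll need to calibrate the dose and exclude room light. Photoconversion is best if you mainly want the nongrowing survivors.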